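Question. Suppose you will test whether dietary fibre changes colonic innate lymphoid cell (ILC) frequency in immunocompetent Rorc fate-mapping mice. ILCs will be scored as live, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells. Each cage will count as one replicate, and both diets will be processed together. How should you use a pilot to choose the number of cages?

Model answer. Shared microbes among cage mates are the obvious concern, but treating the cage as the replicate already allows for them.

The weaker point is that one marker rule decides what gets counted. Such rules often admit cell types or states that nobody examined when they were devised, and the intruders' behaviour is then credited to the target. When rat fat stromal cells are reprogrammed into myelin-forming cells, for instance, the marker O4 also appears on incompletely converted cells, exaggerating success.

Here the intruders are αβ T cells, which carry the reporter, greatly outnumber ILCs and can lower CD3 and their receptor together. The pilot's mean would be too high, and its variance would describe a mixture. More cages would only measure that mixture more precisely.

Apparent T cells can make up roughly 40–80% of this gate despite both exclusions, so clean it before calculating anything. Stain the pilot for CD5, which stays high on these cells, preferably in its own channel. Set the boundary with a fluorescence-minus-one control and the sample's T cells. Measure the CD5-positive fraction, f, in every mouse, and multiply its apparent frequency by (1 − f). Base the cage number on the variation among corrected cage means, and keep CD5 in the full experiment.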